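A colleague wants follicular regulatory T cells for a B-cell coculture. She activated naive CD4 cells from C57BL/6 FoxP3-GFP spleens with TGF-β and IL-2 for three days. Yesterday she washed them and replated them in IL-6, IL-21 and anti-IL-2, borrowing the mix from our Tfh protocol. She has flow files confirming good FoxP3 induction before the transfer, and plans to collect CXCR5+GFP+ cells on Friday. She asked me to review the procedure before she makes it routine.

Her FoxP3 was induced in culture, and such FoxP3 holds up poorly in her second medium. Tregs sorted from immunised mice tolerate IL-6 and IL-21 given with TGF-β, but most of her CXCR5+ cells will probably lack FoxP3. Anti-IL-2 worsens the loss, and lingering GFP could conceal it.

She needs only one stage, because TGF-β induces both markers while the cells' own IL-2 sustains FoxP3 without shutting off CXCR5. I would seed 4×10⁴ naive cells in 200 µL complete RPMI per flat-bottom 96-plate well, coated with anti-CD3 and anti-CD28 at 2 µg/mL each. TGF-β, anti-IFN-γ and anti-IL-4 go in immediately, with titration starting from 5 ng/mL for the cytokine and 10 µg/mL for each antibody. IL-2 should be neither supplied nor blocked. She can then sort on day 3.5, without replating, and expect around 40% or more double-positives.

That estimate rests on one laboratory's experience, so she should verify her yield by intracellular FoxP3 staining. Any spare first-stage Tregs can be replated with just TGF-β and the two antibodies.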